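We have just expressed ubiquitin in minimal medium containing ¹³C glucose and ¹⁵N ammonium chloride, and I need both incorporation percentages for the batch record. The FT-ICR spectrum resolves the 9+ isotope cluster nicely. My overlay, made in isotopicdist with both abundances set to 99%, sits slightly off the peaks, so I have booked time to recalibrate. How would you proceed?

Test the overlay before recalibrating. Near complete labeling, isotopicdist with only abundances altered can misplace protein peaks by upwards of 15 ppm. Evidence is sparse, so check whether a 100% simulation gives the unlabeled monoisotopic mass plus 1.0033548 Da per carbon and 0.9970349 Da per nitrogen, well within 1 ppm.

Switch to the direct centroid calculator emass and check it likewise. Then scan both enrichments, matching peaks within 1 ppm and minimizing the root-mean-square difference in normalized intensity. Looser matching lets carbon and nitrogen compensate for each other.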